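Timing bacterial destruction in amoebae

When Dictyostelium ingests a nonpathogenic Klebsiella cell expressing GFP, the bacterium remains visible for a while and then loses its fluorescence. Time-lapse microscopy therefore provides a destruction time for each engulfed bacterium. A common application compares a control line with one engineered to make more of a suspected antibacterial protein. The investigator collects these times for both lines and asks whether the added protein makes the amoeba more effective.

Such a comparison needs a control slow enough to be beaten. Early exponential cultures, the customary choice, can destroy Klebsiella within five minutes, which leaves little scope for acceleration. Growth to 2–5 × 10⁶ cells/mL can extend the half-life to a little over a quarter of an hour without evident loss of uptake.

Because this effect is unexplained and its generality uncertain, begin by calibrating control cells at 0.7, 2, 3.5 and 5 × 10⁶/mL. Select in advance the lowest density that combines a 15–20 minute median with normal movement and ingestion. Inoculate each line at that density divided by 2^(t/d), where t is culture time and d is its doubling time. Close matching is essential, as a denser control creates a spurious advantage for the test line.

Within each independent experiment, construct Kaplan–Meier curves from engulfment and measure their areas over 0–75 minutes. Relative destruction capacity equals 100 × control area / test area. Values exceeding 100 indicate acceleration under these growth conditions. Slowing is unnecessary when the control is already slow or a killing defect is expected.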